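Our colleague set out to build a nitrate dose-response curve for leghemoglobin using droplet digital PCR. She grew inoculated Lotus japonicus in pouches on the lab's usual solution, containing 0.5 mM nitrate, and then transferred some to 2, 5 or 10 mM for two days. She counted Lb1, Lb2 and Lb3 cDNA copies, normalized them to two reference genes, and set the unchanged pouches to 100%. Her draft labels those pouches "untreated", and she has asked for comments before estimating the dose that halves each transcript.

The curve has no zero. Its first point is already a nitrate treatment, and although 0.5 mM lets plants nodulate, two days of it can cut leghemoglobin transcripts by around half. The halving dose she wants could lie at or below the concentration she calls untreated. Digital PCR counts the remaining copies precisely, but cannot show how many there would have been without nitrate.

She should grow a new batch on nitrogen-free solution from inoculation. At four weeks, she should apply 0, 0.5, 2, 5 and 10 mM KNO₃ for two days, adding a dose below 0.5 mM and a nitrate-free KCl control. All pouches should be harvested together, with 0 mM defining 100% for each gene.

Dividing expression at 0 mM by expression at 0.5 mM then estimates the factor by which a low-nitrate baseline understates repression. She should not simply rescale her old curve with it, because prolonged exposure may act differently. Pouches kept on the usual solution throughout would settle that. Meanwhile, her existing data can be reported as a comparison of low and higher nitrate.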